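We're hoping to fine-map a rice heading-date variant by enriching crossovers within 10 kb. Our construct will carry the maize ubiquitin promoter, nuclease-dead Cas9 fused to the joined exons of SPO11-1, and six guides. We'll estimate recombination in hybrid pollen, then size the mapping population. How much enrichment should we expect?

Cas9 mutations could confuse a map, but yours cannot cut.

Joining exons is the riskier choice, because it treats everything between them as disposable. Some genes need those stretches for adequate expression or for making alternative products.

Neither explanation is proven for SPO11-1, but an exon-only fusion can fail to replace the native rice gene. Expect little or no enrichment as designed. A population reduced in anticipation would leave you short of breakpoints.

Use the genomic sequence instead and, as other groups' results are mixed, verify that the intact fusion makes spo11-1 null plants fertile while dCas9 alone doesn't. Even then, two- to threefold is a thinly supported hope, and no gain is possible.

Before sizing the population, assay combined pollen from both parents alongside the hybrid's. It can yield one to four false recombinants per thousand nuclei, enough to double your apparent rate. Calculate how many plants to sow from the rate left after subtraction.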